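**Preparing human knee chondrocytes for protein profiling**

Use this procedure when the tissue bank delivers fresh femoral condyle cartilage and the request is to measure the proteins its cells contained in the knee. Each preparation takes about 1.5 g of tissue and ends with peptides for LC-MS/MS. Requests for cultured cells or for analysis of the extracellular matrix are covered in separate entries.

1. **Fix the fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C before any digestion.** Otherwise, the cells alter their proteins throughout isolation. Working faster with translation inhibitors leaves signaling and degradation active. Avoid 4% fixative, whose heavier crosslinking may impede cell release and extraction.

2. Rinse away the fixative with PBS. Prepare the enzyme medium from high-glucose DMEM, 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin.

3. Loosen the matrix with 0.1% pronase in this medium for 1 hour at 37°C.

4. Change to 0.1% type I collagenase in the same medium and agitate overnight at 37°C to free the fixed cells.

5. Remove debris with a 100 µm strainer and spin at roughly 300 × g for 5 minutes. Wash thoroughly in PBS so that serum and enzymes do not contaminate the spectra. Snap-freeze the pellet and keep it at −80°C.

6. Extract proteins in 5% SDS and 50 mM triethylammonium bicarbonate, adding protease inhibitors for protection and nuclease to lower viscosity.

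7. Reduce, alkylate, acidify and load onto S-Trap columns, which allow the detergent to be washed out. Digest with trypsin at 1:10 by weight for 2 hours at 47°C. Expect data-independent acquisition to quantify about 7,000 proteins.

8. When setting up, halve tissue from several donors and fix one half before digestion and one afterward, so both encounter fixative. Run paired tests on log2 intensities, requiring a 1.5-fold change and Benjamini-Hochberg adjusted P below 0.05. Early fixation should preserve BNIP3 and CDKN1C and give much lower HMOX1, NOS2 and MMP3. If it fails, fix sooner and cut smaller pieces. Measure proteins, since transcripts occasionally disagree.

9. Report the profile as an approximation. It lacks direct validation against undigested proteomes or brief digests with inhibitors, and the enzymes may trim surface proteins.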